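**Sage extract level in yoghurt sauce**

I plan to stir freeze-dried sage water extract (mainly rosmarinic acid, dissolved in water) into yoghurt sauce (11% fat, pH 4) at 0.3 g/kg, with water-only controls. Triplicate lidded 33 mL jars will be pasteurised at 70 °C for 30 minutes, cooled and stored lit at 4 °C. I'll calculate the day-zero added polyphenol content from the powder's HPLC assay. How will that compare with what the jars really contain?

The jars should contain close to your calculated amount, which is 0.3 g/kg multiplied by the powder's polyphenol fraction, or roughly 10 mg of extract per jar. Pasteurisation could undercut that if it destroyed much of the rosmarinic acid before storage began. Substantial loss, however, generally needs higher temperatures, much longer heating or alkaline conditions. At pH 4 the phenolic groups stay protonated and oxidise slowly, the ester bond is fairly stable, and the lids limit fresh oxygen. Thirty minutes at 70 °C should therefore cost little, at a rough estimate a few percent to a tenth. Your calculation holds as a good approximation of the day-zero added content.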